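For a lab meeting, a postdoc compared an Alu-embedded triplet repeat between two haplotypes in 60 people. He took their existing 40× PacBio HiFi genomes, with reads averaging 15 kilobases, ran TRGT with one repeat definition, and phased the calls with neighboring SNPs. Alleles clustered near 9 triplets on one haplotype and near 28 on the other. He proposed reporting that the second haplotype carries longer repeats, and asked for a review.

A quick verdict that these calls need redoing because of the Alu would mistake the source of the risk. Longer normal alleles get missed or missized when reads are only a little longer than the repeat. Few such reads cross the whole tract, and their small repetitive flanks anchor poorly. With 150-base data, that would justify deep long-read amplicon sequencing of everyone in a precise comparison.

His reads average 15 kilobases. Nearly every read that touches the repeat crosses the entire Alu and continues into unique sequence, so a 28-triplet allele is sampled about as well as a 9-triplet allele. At 40×, each should receive close to 20 spanning reads, many of which also carry the SNPs needed for phasing. The shortage of anchored reads is therefore absent.

TRGT is designed for these data, and he kept the boundaries consistent. After routine coverage checks and a look at representative read plots, he should report the haplotype difference as proposed. New amplicons are unnecessary for this conclusion.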